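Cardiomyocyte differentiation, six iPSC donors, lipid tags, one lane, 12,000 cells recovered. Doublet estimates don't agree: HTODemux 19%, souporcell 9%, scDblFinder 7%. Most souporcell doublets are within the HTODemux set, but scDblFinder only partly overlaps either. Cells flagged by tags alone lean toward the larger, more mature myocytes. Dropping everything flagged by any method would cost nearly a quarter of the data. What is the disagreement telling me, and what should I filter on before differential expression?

HTODemux is probably overcalling, and I'd trust souporcell. At 12,000 cells, Next GEM should give roughly 8% cross-donor doublets, close to its 9%. Large myocytes have more membrane to pick up stray lipid tags, which would explain the bias in the tag-only calls. Deep tag sequencing can also make HTODemux call singlets as doublets, so if you have thousands of tag counts per cell, see whether downsampling lowers the 19%. Partial overlap with scDblFinder is expected, since it mainly detects mixtures of different cell types, including same-donor pairs, and misses pairs of similar myocytes.

Assign donors by genotype, and remove souporcell doublets, unassigned cells and your usual quality failures. Also remove scDblFinder calls that coexpress incompatible lineage markers, but inspect those flagged within myocyte clusters, since mature or binucleated cells are naturally RNA-rich. Keep the tag-only doublets, because dropping them would selectively deplete mature myocytes and could bias your comparison.

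As a quick check, those cells should have one clean genotype matching their strongest tag, and RNA counts like singlets of similar maturity. If one tag accounts for most second labels, reset its threshold. The exception is if tags also distinguish conditions within a donor, in which case reclassify with deMULTIplex2 or CellBouncer's demux_tags, check that it still catches the souporcell doublets, and drop cells whose condition remains ambiguous.

Then pseudobulk by donor and cell type for edgeR or DESeq2. Repeat once with the strict filter, and treat genes whose effects change substantially as possibly driven by maturity or doublets.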